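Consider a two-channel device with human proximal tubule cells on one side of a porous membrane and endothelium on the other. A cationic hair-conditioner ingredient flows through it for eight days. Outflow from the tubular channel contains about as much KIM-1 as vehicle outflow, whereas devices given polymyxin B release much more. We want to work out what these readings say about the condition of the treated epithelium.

Count dead cells in the devices and measure delivered compound before inferring that the epithelium is unharmed. Both requirements follow from how a reading arises.

At steady state, neglecting losses,

outflow KIM-1 = cell number × mean release per cell / flow rate.

For a toxic compound to raise release, it must reach the cells, and those cells must express KIM-1 and shed it. Expression and shedding are regulated, and death need not increase either. A flat reading therefore fits three states: healthy exposed cells, unexposed cells, or injured cells that release no extra marker.

Polymyxin B cannot distinguish these, because its delivery and mode of injury are its own. It can give a strong signal while another compound gives none at tenfold a cell-killing concentration. Such misses are thinly documented, with unknown frequency and mechanism, so each alternative needs its own measurement.

1. To observe death independently of shedding, stain every dose and both controls with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342. Perfuse at 5 μL/min for 20 minutes, checking that this fills your channel, and incubate for 10 minutes at 37 °C.
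2. In three or more random epithelial regions, calculate percent viability as 100 × (nuclei − dead cells) / nuclei. Regions share a device, so devices are the replicates, and their variability sets group size. Short plate assays change both duration and format and cannot substitute.
3. To exclude failed delivery, quantify parent and metabolites by LC–MS/MS in inlet medium, outflow and lysates. Missing parent may be in plastic or cells. A cell-free device estimates the former, while metabolites demonstrate uptake.
4. Because survivors may be impaired, sequence RNA from parallel devices and test altered pathways functionally.

Increased death establishes injury in the device whatever KIM-1 does. Negative direct measures with confirmed exposure support no detectable injury, ideally across donors. Outflow KIM-1 alone leaves the question open.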